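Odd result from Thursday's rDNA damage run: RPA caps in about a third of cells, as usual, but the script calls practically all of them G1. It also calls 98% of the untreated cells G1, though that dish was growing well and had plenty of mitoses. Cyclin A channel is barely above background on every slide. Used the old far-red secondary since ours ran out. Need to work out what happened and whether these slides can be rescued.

The Cyclin A stain almost certainly failed, with the old secondary the prime suspect. The script reads no signal as G1, and a growing dish can't be 98% G1. Thursday's phase calls are void, but the overall RPA count should stand and the slides are probably rescuable.

- I'll check the tube's target species and the far-red acquisition settings first, then image an older good slide. If that is also dark, it's the microscope and I only need to reimage.
- Otherwise, I'll stain spare untreated coverslips for Cyclin A, comparing the old secondary with a borrowed working one. If both fail, I need fresh primary.

For the rescue, I'll save the RPA images, remove any sealant and soak one untreated coverslip off in PBS without prising it. After three washes and 30 minutes of blocking, it gets fresh cross-adsorbed far-red secondary at 1:500 for an hour. If it stays dim, I'll repeat with primary overnight at 4°C. Roughly a third to a half of nuclei should be positive before I do the rest.

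If hard-set mountant defeats that, integrated DAPI from the existing images will give approximate 2N and 4N groups, though early S will be mixed with G1. I also need to reorder the secondary and make the script flag runs with implausibly few Cyclin A-positive controls.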